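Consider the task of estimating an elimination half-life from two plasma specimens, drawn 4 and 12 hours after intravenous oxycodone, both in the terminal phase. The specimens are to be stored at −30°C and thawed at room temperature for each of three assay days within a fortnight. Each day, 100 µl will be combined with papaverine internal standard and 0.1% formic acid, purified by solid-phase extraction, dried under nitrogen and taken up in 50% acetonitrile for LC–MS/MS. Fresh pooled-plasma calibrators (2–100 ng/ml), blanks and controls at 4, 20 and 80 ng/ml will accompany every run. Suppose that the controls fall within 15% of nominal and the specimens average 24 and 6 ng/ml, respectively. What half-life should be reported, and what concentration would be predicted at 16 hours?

A fall from 24 to 6 ng/ml represents two halvings in eight hours, so the calculation depends on whether those signals faithfully represent oxycodone. The instrument responds to ions with the selected precursor and fragment masses at the expected retention time, relative to papaverine. The main metabolites, noroxycodone and oxymorphone, are 14 mass units lighter and should not register in that channel. Without oxycodone, the specimens should resemble the blanks. Stretching a true half-life of 3.5 hours to four would require a constant hidden background of about 1.4 ng/ml, which is most of the lowest calibrator's signal and unlikely after extraction with selective detection.

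Repeated thawing could instead hide drug through degradation or trapping in precipitate, and fresh calibrators and controls would not reveal this. However, oxycodone has no labile ester, is only moderately protein bound, and is generally stable in frozen plasma. Three thaws within a fortnight should cost a few percent at most in properly mixed specimens. Both specimens also share the same history, so an equal fractional loss would cancel from the half-life. Even a 10% loss confined to the later specimen would mean a true half-life of about 4.3 hours, while a shared 10% loss would move the true 16-hour value only to about 3.3 ng/ml. Appreciable progressive loss would also appear as a downward trend across the three assay days.

Neither concern is likely to alter the result. The elimination rate constant is ln(24/6) divided by 8 hours, or 0.173 per hour, and the half-life to report is about 4 hours, identified as a two-point terminal estimate. One further half-life elapses between 12 and 16 hours, so the predicted concentration at 16 hours is about 3 ng/ml, still within the calibrated range.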